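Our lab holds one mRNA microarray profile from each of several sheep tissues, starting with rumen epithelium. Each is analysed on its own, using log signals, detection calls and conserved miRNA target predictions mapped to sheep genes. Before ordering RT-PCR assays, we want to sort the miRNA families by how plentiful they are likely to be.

1. Report only two classes, "targets lowered" and "no detected repression". Lowered targets suggest an abundant miRNA. Raised and unshifted targets share the second class, because their miRNAs do not differ detectably in abundance.
2. To assign classes, keep present genes and seed families with more than 50 expressed targets, since small sets are noisy. Use all expressed predicted targets as the background, so that like is compared with like.
3. Test for lowering with one-sided Wilcoxon and Welch tests on log signal. Also divide each family's count of targets below the background median by its count above.
4. Call targets lowered when two criteria agree, using p < 0.1 for the tests and a similar number of top ratios. Agreement helps because these cutoffs are permissive.
5. Inspect 3′UTR length and GC content. Raised sets tend to be long and GC-poor, so their elevation may come from the genes themselves.
6. Order assays from both classes, because some plentiful miRNAs leave no signature and some scarce ones get flagged.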